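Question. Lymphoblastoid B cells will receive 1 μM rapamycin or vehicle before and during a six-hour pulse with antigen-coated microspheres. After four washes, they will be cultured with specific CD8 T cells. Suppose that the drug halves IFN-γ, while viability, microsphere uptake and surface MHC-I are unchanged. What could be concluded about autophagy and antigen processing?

Model answer. Processing is being inferred from a later event that depends on the treated cells. Impairing any intervening step would give the same low reading. Similarly, the nuclear import inhibitor importazole can lower a tagged protein's overall abundance, possibly through reduced expression, and so inflate the apparent import defect.

Here the intervening step is T-cell activation, so concluding that autophagy hinders processing would be unjustified. Although rapamycin induces autophagy, it can suppress responses even to minimal peptide, despite washing and with all three checks normal. Weakened stimulation and drug carryover are possible explanations.

Only a net decrease, which should be anticipated, would be established. Repeat with a minimal-peptide arm, which bypasses processing, titrating both antigens to similar, subsaturating responses. Test the difference between their log drug-to-vehicle ratios directly. A difference near zero suggests general suppression, whereas a reproducible difference, with uptake still unchanged, supports altered processing.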